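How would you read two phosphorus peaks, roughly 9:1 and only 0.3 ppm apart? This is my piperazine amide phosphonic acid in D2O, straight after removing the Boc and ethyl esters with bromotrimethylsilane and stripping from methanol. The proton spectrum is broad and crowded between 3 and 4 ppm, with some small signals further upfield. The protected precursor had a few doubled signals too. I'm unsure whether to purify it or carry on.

My best bet is amide rotamers, given the doubled precursor signals and broad piperazine region. However, the small upfield signals could be residual ethyl ester or N-ethyl piperazine, since the ethyl bromide released can alkylate the unmasked amine. Check both before carrying on.

1. Look near 1.2 to 1.3 ppm, where either impurity at 10% would give a triplet of about 0.3 H. A COSY partner around 3.9 to 4.0 ppm suggests monoethyl ester, while one near 3.2 suggests N-ethyl. Ethanol gives 1.17 and 3.65 ppm, tert-butanol a singlet at 1.24, and silyl residues appear near zero.
2. Run LC-MS, looking for species 28 mass units higher for either ethyl impurity or 100 higher for retained Boc. Monoester usually sits more than 0.3 ppm from the acid in the phosphorus spectrum, although this depends on pH. A remote N-ethyl group would shift it very little.
3. Record the phosphorus spectrum at 60 to 80 °C, then again after cooling. Reversible broadening or merging supports rotamers. Neutralize the sample first and take a fresh room temperature spectrum, since hot HBr can hydrolyze the amide.

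If it is rotamers, carry on without purification, allowing for the hydrobromide salt in your weights. If ester remains, dry thoroughly and repeat with 6 to 10 equivalents of TMSBr in dry acetonitrile overnight, which is easier than separating it. Only if N-ethyl product or another impurity shows up would I purify, using ion exchange or an aqueous-compatible C18 column. For N-ethyl, choose C18 HPLC, and try 3-mercaptopropyl silica plus triethylamine in the next deprotection to trap the ethyl bromide.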